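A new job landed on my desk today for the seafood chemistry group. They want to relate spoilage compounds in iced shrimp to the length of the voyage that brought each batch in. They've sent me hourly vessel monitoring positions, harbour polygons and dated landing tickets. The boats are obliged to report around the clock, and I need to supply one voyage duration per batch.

If a unit slept through an unloading, polygons would merge voyages and make fresh shrimp look old. Obligatory reporting doesn't rule that out, and flagging leaves batches without durations. I'll subtract from each gap the time needed to steam to port and back out to the next position. Where a boat disappears inbound and resurfaces outbound with time left to unload, I'll split, tuning each port's threshold on known voyages and corroborating with tickets. Then I'll time arrival and departure from distance to the dock divided by speed, keeping hours alongside out of both voyages.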